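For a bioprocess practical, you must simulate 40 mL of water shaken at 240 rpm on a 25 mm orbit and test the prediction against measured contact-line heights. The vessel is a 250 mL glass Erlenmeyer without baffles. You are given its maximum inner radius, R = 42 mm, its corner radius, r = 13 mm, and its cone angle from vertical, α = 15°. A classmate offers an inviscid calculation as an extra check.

**1. Begin by making the base tangent to the cone. Where do they meet?**

The arc must span 90° + α, or 105°. They therefore meet r(1 + sin α) = 16.4 mm above the floor, at R − r(1 − cos α) = 41.6 mm from the axis.

**2. A quarter circle is less than a millimetre different. Why not use it, especially if the classmate's calculation agrees?**

It introduces an abrupt change of slope that the liquid has to cross. Around these conditions, the computed crest and trailing line can end up as much as about 15 mm too low, far more than the displaced volume suggests. If the inviscid calculation has the same corner, agreement cannot reveal the mistake. The measured heights can.

**3. Suppose your tail is low and has a ledge. What should you change?**

First confirm that you plotted the 0.5 liquid-fraction crossing far enough from the wall for a stable outline. Then compare the ledge's height with the junction's. If they coincide, inspect the meshed wall and restore tangency, which should remove most of the discrepancy. Modest changes in contact angle or surface tension achieve little, and the thin water film can stay unresolved.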